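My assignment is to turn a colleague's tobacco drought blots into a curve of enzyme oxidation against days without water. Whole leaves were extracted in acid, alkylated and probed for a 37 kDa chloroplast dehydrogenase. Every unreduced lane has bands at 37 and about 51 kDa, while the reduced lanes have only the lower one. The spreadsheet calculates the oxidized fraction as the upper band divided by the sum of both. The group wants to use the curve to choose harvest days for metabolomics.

The whole curve depends on the upper band containing our enzyme, and nobody has shown that. It sits where the Rubisco large subunit runs, and nonspecific signal there can rise without reductant. Since drought can lower Rubisco content, I could end up choosing harvest days from a curve of Rubisco loss. Acid trapping does nothing to establish the band's identity.

I will hold the calculation and overlay each blot on its total protein stain. An upper band with Rubisco's position and outline counts as background until tested. We have no knockout, so I will probe unreduced replicates with preimmune serum, an unrelated antibody and secondary antibody alone. Signal in those controls would support background, though blank controls would not clear our antibody. I will also deplete Rubisco and see whether the band goes while the monomer stays. This effect is only thinly documented, and a real complex could comigrate, so these checks matter.

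If the band is background, I will discard the ratio and look for a faster, reducible monomer band to quantify instead.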